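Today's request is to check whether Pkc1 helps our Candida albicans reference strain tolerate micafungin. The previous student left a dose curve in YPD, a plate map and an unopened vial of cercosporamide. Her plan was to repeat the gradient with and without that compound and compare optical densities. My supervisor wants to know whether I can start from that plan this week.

The first thing I need to settle is whether the inhibitor suits the antifungal. Cercosporamide causes trouble with terbinafine, where it can hide Pkc1's role and reportedly protects hypersensitive mutants. That experiment would call for staurosporine. My drug is micafungin, which cercosporamide is known to enhance, so the concern does not apply. Its relative selectivity makes it a good choice, and I will follow her plan.

1. I will make up the fresh stock and test a twofold dilution series alone against the strain in YPD. My working dose will be the highest one at which growth stays near 90% of the solvent control.
2. I will lay out two micafungin gradients, one with that dose and one with an equal amount of solvent. Her curve will set the range, which should run from less than half inhibition to nearly complete inhibition. Both gradients get micafungin-free wells, and the plate gets medium blanks.
3. I will inoculate all culture wells equally, incubate at 30°C for 48 hours, and read OD600.
4. After subtracting the blank, I will divide each reading by the micafungin-free value from its own gradient. That keeps any small growth cost of cercosporamide from being counted as sensitization.
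5. I will find each MIC80, the lowest micafungin concentration that reduces growth by 80%, and compare the two. I will then repeat the assay from independent cultures.

If the MIC80 falls reproducibly with cercosporamide, I will read it in the ordinary way, as evidence that Pkc1 supports micafungin tolerance in this strain. Firm attribution would take genetic confirmation, as with any inhibitor result. If nothing shifts, I will look at the stock and dose first, since this pairing is expected to work.

I can tell my supervisor that the plan stands, and I will start the overnight culture this evening.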